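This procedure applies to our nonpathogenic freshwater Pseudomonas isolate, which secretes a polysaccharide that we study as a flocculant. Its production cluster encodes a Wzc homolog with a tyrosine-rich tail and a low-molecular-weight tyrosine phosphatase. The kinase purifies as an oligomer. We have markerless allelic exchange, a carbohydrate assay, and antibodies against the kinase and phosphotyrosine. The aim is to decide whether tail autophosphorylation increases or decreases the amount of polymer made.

Leave the tail unchanged until you know the direction of regulation. Its tyrosine hydroxyls may hold neighboring subunits together. Phenylalanine and phosphate can both disrupt those contacts, so starting with phenylalanine mutants can produce the opposite of the correct conclusion.

1. Find the catalytic Walker A lysine by alignment and change it to alanine. Keep the gene, because export may need the protein even without its activity.
2. Delete the phosphatase in a second strain so that phosphorylation accumulates. A catalytic cysteine-to-serine change is an alternative, but it may give a different phenotype.
3. Build the double mutant. It should match the inactive kinase if the phosphatase acts by reversing that kinase's work.
4. Quantify polymer per biomass in replicate cultures of all three strains and the parent. Colonies can look alike despite increased production.
5. Blot for kinase and phosphotyrosine. Unphosphorylated kinase may be scarce even when output rises. Confirm inactivation by comparing the double mutant with the phosphatase deletion, since active phosphatase can erase even the parent's signal.
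6. Assign the direction. More polymer without kinase activity and less without phosphatase indicates inhibition. The reverse indicates stimulation. If both give less, consider protein loss and impaired nucleotide binding before claiming that cycling is required.
7. Now substitute tail residues to map their importance. Call a variant an unphosphorylated mimic only if it behaves like the inactive kinase. Phenylalanine remains suitable where the hydroxyl makes no important contact.
8. Investigate disagreements by size-exclusion chromatography with light scattering. Compare inactive, tail-substituted, untreated wild-type and phosphatase-treated wild-type proteins, because recombinant kinase may arrive already phosphorylated. Look for tail variants that form smaller species, as the phosphorylated protein may.

The reversal is documented in only one organism, and its mechanism is inferred, so let these measurements decide for our isolate. State in your report that the three strains cannot distinguish tail phosphorylation from phosphorylation of other targets.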